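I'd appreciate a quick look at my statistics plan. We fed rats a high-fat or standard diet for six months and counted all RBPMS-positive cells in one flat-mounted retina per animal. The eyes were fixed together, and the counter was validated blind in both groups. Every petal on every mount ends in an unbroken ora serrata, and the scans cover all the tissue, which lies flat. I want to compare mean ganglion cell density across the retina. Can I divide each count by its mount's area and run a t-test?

Yes, that plan suits these data. Whole-mount density becomes misleading when dissection removes different amounts of the cell-poor periphery, leaving averages that describe different parts of the retina. Your petals all end in an unbroken ora serrata, the retina's natural boundary, so the periphery is present and each outline already encloses the same anatomy. Cropping to a smaller shared region would only discard tissue you want to measure.

Trace each mount at the calibrated scale, leaving out the empty spaces within relief cuts, and divide the cell count by that area. Plot the individual rats to check for outliers or strong skew, then compare diets with Welch's t-test, using the number of animals as your sample size. Give the difference in mean density with its 95% confidence interval.

Include total counts and retinal areas in the same table. With complete retinas, the totals are meaningful too, and they will help readers see whether any density difference reflects a change in cell number or in retinal size.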